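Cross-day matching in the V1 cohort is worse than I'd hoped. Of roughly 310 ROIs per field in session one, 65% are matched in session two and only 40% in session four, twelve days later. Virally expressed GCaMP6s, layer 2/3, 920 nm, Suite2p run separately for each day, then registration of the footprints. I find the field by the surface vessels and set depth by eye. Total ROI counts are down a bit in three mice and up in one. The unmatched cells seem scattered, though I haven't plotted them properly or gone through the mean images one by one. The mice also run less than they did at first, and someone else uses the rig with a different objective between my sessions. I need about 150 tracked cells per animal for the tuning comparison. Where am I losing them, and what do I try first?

I'd suspect depth mismatch first, since 5 to 10 µm changes which somata you capture. Next comes detection: Suite2p favours active cells, and less running means less V1 activity.

Look up thirty lost cells in the registered mean images. If they're absent and their neighbours have changed, it's the plane, with losses towards one side suggesting tilt. If they're visible without ROIs, it's detection. If both days have ROIs, loosen the matching or use nonrigid alignment. Filled nuclei suggest overexpression.

You have about 124 and need 150, so reanalysis may suffice. Run Suite2p on concatenated sessions, or transfer masks from anatomical Cellpose detection, checking them by eye. This also retains cells that fall silent.

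From now on, match live images to session one using a reference stack with 2 µm steps, and check power and collar setting after objective swaps. If you're still short, add a second plane in new recordings.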